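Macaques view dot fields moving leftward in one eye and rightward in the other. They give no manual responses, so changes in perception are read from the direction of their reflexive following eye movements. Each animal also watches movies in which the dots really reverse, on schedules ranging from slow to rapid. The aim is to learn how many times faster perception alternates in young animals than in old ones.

The usual approach divides one group's detected rate by the other's, which assumes that counting errors cancel. Additive errors do not.

Suppose an animal switches T times per minute. The detector catches a fraction h, while eye-movement noise contributes f spurious events per minute. The measured rate is then

M = hT + f.

The error, M − T = f − (1 − h)T, is positive below T = f/(1 − h) and negative above it. Slow animals are overcounted and fast ones undercounted. Nothing here requires selective loss of brief percepts. Because correlation ignores scale and offset, even 0.9 offers no protection.

For groups sharing h and f, subtraction and division give

T2 − T1 = (M2 − M1)/h and T2/T1 = (M2 − f)/(M1 − f).

Both raw comparisons therefore understate the truth. To obtain h and f, regress detected rates on the movies' known reversal rates and take the slope and intercept. If these differ by age, the bias could go either way, so compute (M − f)/h per group. Bootstrap animals through the whole calculation.

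This model is an interpretation of limited evidence. Confirm that it recovers the rates of held-out movies in your monkeys.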